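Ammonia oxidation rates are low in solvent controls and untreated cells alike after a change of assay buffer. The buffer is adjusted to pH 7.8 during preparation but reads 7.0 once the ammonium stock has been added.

The pH drop is very likely the cause. Ammonia oxidizers use NH3, and going from pH 7.8 to 7.0 cuts its concentration about sixfold at the same total ammonium. That would slow untreated cells and solvent controls alike.

Most likely the new buffer is too weak or outside its useful range, since ammonium salts are only mildly acidic. Check the recipe and dilution, then try 50 mM HEPES, adding the ammonium before adjusting to pH 7.8 at assay temperature. The other possibility is an acidified or wrongly made stock. Ammonium chloride or sulfate stocks normally read around pH 5 to 6, so remake yours if it is far below that. If it also pulls the old buffer down, suspect the stock.

To confirm, run one batch of cells in the old buffer, the new buffer as it is, and the new buffer readjusted to 7.8 after adding ammonium. Recovery on readjustment settles it. If rates stay low, return to the old buffer and compare the recipes for lost bicarbonate or magnesium, or an added chelator.

Check the pH at the end of the run too, because ammonia oxidation produces acid. For a substrate series, check every ammonium level, as a drop that grows with concentration distorts Km and Vmax. Repeat any measurements made at 7.0 that you need to compare with earlier data.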